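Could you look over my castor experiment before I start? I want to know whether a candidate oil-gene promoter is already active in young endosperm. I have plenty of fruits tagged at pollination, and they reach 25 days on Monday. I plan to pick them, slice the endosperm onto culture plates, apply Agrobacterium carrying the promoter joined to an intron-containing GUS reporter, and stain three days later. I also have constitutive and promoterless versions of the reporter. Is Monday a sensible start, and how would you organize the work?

The blue signal in this assay appears when living cells receive the construct, activate the promoter and make the reporter enzyme. It therefore requires tissue of the age you care about that stays viable for a few days.

Young castor seeds become a problem when they are injected on the plant and must keep developing for about three weeks before oil analysis. At 20–30 days after pollination, that treatment makes nearly all of them abort. Such work is best begun around day 40, when oil synthesis peaks, with 50–60% losses expected even after using a dilute suspension and venting the seed.

Your endosperm will be on plates from the outset, so there is no attached seed to abort. Waiting until day 40 would also miss the stage you are asking about. Go ahead on Monday.

1. Pick fruits from several plants and open a spare to confirm that there is enough endosperm to slice.
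2. Surface-sterilize the fruits and cut even slices aseptically, following your laboratory's rules for castor tissue. Divide each seed's slices among the three constructs.
3. Prepare all cultures alike. A reasonable starting point is to grow them to an optical density of 0.2, pellet them, and resuspend in an equal volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone. These settings are not established optima for slices.
4. Immerse the slices briefly, blot them, and keep them on MS plates in the dark for three days.
5. Stain all groups together for the same time, noting any browned or overgrown pieces.
6. Score staining by seed, since slices from one seed are not independent replicates.

The constitutive reporter shows whether delivery worked, and the promoterless one shows background. Staining above background supports activity in young endosperm. Because cutting and culture can alter expression, check the native transcript in freshly collected 25-day seeds too.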